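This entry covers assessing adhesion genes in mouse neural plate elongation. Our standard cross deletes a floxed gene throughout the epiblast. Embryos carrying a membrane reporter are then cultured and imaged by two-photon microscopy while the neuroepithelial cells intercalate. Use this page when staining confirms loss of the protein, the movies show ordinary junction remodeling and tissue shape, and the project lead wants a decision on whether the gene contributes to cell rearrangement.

1. Postpone the verdict until you have tested scattered deletion. Which junction shrinks or grows can depend on its adhesion relative to the others, and tissue-wide deletion may leave that ranking unchanged. Adding embryos or excluding paralogs does not address this.
2. Delete the same floxed allele with an inducible Cre, titrating tamoxifen to give small, marked patches. Keeping the allele constant makes the two designs comparable.
3. Verify protein loss in the patches by staining after imaging, because a Cre reporter and its target do not always recombine together.
4. Map the genotype of each intercalating cell and each cell bordering the group. Do this even if the protein is undetectable at the remodeling junction, since it may act at the outer boundary.
5. Classify groups by where the mutant cells sit: in the pair that separates, the pair that meets, or the surrounding ring. Distinguish one mutant member of a pair from two. Take the greatest care here, because one arrangement may fail often while another hardly ever does, and a combined figure can look unremarkable.
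6. Follow each group for as long as wild-type exchanges need, so that unfinished events are not mistaken for failures. Record an old junction retained, a four-way stall, a completed exchange or abnormal sorting.
7. Calculate defective groups divided by scored groups within each class. Compare with wholly wild-type groups in the same embryo and with the epiblast-wide knockout. An excess in mixed groups points to sensitivity to unequal adhesion.
8. Check the sensitive positions against the protein's distribution and any mosaics of its binding partner. The balance explanation is inferred from two proteins in one fly tissue, so it needs support here.
9. Word the conclusion to fit. Defects show that an imposed imbalance disrupts intercalation, without establishing that a natural one drives it. Normal outcomes across well-sampled classes support a firmer negative.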